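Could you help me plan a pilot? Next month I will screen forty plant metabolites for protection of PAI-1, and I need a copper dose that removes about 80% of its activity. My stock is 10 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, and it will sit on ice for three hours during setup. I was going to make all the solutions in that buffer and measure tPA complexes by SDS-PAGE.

PAI-1 responds far less to copper in the high ammonium sulfate that keeps it active. Its 30-minute midpoint is roughly 150 µM at 100 mM salt, but above 1000 µM at 250 mM. With your planned solutions you might never reach 80% loss, so lowering the salt for the challenge matters most.

1. Keep the stock on ice in its present buffer throughout setup.
2. Prepare CuSO₄ in 17 mM MOPS without ammonium sulfate, at 1.67 times each final concentration. Cover zero and 5–1000 µM final. Copper can lower the pH by about 0.2 units, so adjust beforehand to give pH 7.4 at 37 °C.
3. Start each reaction by combining 20 µL of stock with 30 µL of copper solution. This gives 4 µM PAI-1, 50 mM MOPS and 100 mM ammonium sulfate. Do not rely on a smaller dilution.
4. Set up a matching series at 250 mM salt. The midpoints above rest on limited data, and you need to verify that dilution restores sensitivity.
5. Incubate every tube for exactly 30 minutes at 37 °C. The loss accumulates with time, so uneven timing shifts the curve.
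6. Add equimolar tPA, run non-reducing SDS-PAGE and quantify the complex bands.
7. Subtract background and divide each intensity by the incubated copper-free control in the same buffer. Expect the low-salt control itself to lose about a quarter of its activity.
8. Plot the low-salt fractions against log copper concentration and interpolate at 0.2. Expect to need more than 150 µM. If the curve is flat, check the final salt before adding copper.
9. Confirm that dose after the full three-hour hold, at your screening protein concentration. In the screen, count any salt arriving with the metabolites.

Do not choose a dose from PAI-1's nanomolar copper affinity, which describes a separate, apparently protective site.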